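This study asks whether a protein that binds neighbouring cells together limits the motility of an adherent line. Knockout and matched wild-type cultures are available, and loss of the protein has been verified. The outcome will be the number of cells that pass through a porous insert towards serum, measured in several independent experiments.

The primary estimate will be the knockout count divided by the wild-type count within each experiment. Because newly dissociated or scattered controls lack junctions and may migrate like knockouts, contacts must form before the gradient begins. We will therefore seed approximately 120,000 cells/cm² and starve them on the insert for 12 hours, without serum, insulin or IGF1 in either compartment, before moving it undisturbed over serum. Lines differ in their response to starvation, so a ratio near one will count as negative only if parallel control inserts show junctional staining at transfer.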